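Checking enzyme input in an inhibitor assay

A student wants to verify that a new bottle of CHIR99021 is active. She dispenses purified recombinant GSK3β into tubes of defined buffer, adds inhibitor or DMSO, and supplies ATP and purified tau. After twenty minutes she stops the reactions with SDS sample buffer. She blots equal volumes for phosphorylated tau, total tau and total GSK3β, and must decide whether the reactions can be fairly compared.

Whether the GSK3β bands should match depends on where the drug met the enzyme. Living cells exposed to CHIR99021 can end up with less GSK3β protein, as SH-SY5Y cultures do at 10 µM over 24 hours. In such experiments, insisting on equal bands can exclude valid samples, and the loss can inflate a phospho-Ser9/total ratio without adding any phosphorylated protein.

These tubes, however, hold purified components, with no machinery for making or degrading protein. The enzyme present at the end is the enzyme that was pipetted in, so the ordinary requirement for equal GSK3β is correct.

The student should first confirm, using unsaturated exposures, that GSK3β agrees across lanes within the variation of replicate reactions. A weak band points to a pipetting, handling or transfer fault, and that sample should be repeated. She then divides phosphorylated tau by total tau in each lane and expresses the inhibitor value as a fraction of the DMSO value. A clear reduction with matched enzyme input shows that the new bottle inhibits the kinase.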